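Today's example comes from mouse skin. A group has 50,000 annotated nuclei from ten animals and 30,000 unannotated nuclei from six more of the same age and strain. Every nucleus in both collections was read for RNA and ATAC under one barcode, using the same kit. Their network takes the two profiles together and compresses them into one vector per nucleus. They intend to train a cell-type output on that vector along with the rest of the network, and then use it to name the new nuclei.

Train with the labels, just as they propose, and reserve whole animals to check the predictions. That gives you a model aimed at the right task and an honest measure of how it handles a new mouse.

Some of you will hesitate at seeing RNA, ATAC and a classifier together. The hesitation belongs to unpaired experiments, where the labeled cells have only RNA and the cells to be named have only ATAC. There, a label loss usually brings no benefit and sometimes costs accuracy, perhaps by pulling the two assays out of register. But look at what these nuclei carry. Each has both measurements, in training and in prediction. If the network separates two kinds of fibroblast by their transcripts, those transcripts are measured in the new nuclei as well. This is ordinary supervised classification.

So, first, assign six annotated mice to training, two to validation and two to testing. Keep each animal's nuclei together, because they share preparation effects that would flatter your score.

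Second, filter on the quality of both assays and remove doublets. Choose genes and peaks using the training mice, and process all the other animals identically.

Third, minimize the sum of the RNA reconstruction loss, the ATAC reconstruction loss and λ times the cell-type cross-entropy. Try a few values of λ, and let the validation mice decide both the weight and when to stop.

Fourth, open the test set. Work out recall for each type and take the mean, so that abundant keratinocytes cannot hide failures on rare melanocytes. Repeat with a few seeds to see how stable that number is.

Finally, feed in both profiles from each new nucleus and take the most probable type. Look over the markers, and review uncertain calls or unfamiliar clusters by hand before you release the annotations.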